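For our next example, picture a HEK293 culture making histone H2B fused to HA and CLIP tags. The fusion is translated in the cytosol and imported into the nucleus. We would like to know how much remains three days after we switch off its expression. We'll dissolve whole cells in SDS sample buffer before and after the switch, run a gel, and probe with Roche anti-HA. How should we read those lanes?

Normally we divide the HA band by a loading signal, which overlooks anything the antibody cannot see. With an M3 muscarinic receptor variant bearing extracellular HA and CLIP tags in HEK293-derived cells, that means most of the protein, because Roche anti-HA misses its mature, N-glycosylated form on denaturing blots.

Now, where does our histone travel? It goes from cytosol to nucleus, never entering the secretory pathway, so no such form arises. Use anti-HA, subtract background, normalize for loading, and divide the day-three value by the starting value.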